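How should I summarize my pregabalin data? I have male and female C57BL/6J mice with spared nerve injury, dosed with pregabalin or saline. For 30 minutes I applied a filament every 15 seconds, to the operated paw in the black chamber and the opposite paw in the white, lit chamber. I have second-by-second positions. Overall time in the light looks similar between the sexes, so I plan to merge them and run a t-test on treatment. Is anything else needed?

Hold off on merging. Matching totals can conceal males that steadily abandon the dark and females that stay put or even retreat into it. In that case pregabalin could only reduce avoidance in the males. With equal numbers, your merged effect would be about half its proper size, and a split analysis could wrongly suggest a male-only drug.

Settle on this sequence before comparing treatments.

1. Convert the positions to percent time in light for six consecutive five-minute windows. Draw one noncumulative line per mouse, with a panel for each sex and treatment.

2. Calculate shift = percentage in minutes 25–30 minus percentage in minutes 0–5.

3. Model the window percentages as treatment × sex × window, with mouse as a random effect. Take a sex-by-window interaction seriously, but do not treat a nonsignificant one as permission to merge.

4. Inspect the saline mice within each sex. This is the deciding step. You need an overall dark preference plus a progressive move into the light, judged from the mean shift, its confidence interval and the number of animals going up.

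5. Merge only if both sexes meet that standard and look comparable. For one that does not, publish the trajectories and write, "Controls did not show avoidance, so the effect of pregabalin was inconclusive."

6. Where controls pass, contrast pregabalin and saline shifts directly and give an interval. Small groups can miss even a halving of avoidance.

7. Look at crossings for sedation, bearing in mind their link with time in light. Add withdrawal thresholds, since sensory relief can explain lower avoidance or appear without it.

The female problem rests on little evidence, so yours may pass. If they fail, keep studying them. Pilot stronger or more frequent stimulation or chamber-confined training, with sham and unstimulated controls, since these fixes remain unproven after nerve injury. Use that pilot's variability to choose group sizes.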